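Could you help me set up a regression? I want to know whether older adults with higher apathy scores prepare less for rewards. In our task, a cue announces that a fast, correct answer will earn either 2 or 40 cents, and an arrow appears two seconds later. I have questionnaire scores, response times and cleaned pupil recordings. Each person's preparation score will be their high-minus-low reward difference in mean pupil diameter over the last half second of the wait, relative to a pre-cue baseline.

People seem to mobilise effort just before a predictable target, and the pupil lags, so little size difference has built up when your arrow appears. Your score could be mostly noise, hiding any link with apathy. Rebuild it from dilation rate first.

1. Average all conditions together and fix the window's start where the final rise begins, probably about 700 ms before the arrow.
2. End 300 ms after onset, before cognitive responses to the arrow emerge, or at 200 ms if it could trigger a light reflex.
3. For each person's condition averages, compute slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², with pupil size p and time t in seconds.
4. Regress the high-minus-low slope difference on apathy. Your hypothesis predicts a negative coefficient.

This window has had little testing, so check that the rise is roughly straight and that modest shifts preserve the effect's direction. Correlate scores from odd and even trials before trusting individual differences. Keep diameter as a secondary outcome, and acknowledge that reward-related arousal may contribute.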